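Screens against dormant malaria are designed to find lethal compounds by counting the parasites remaining in cultured liver cells. A damaged parasite is counted until it is cleared, however, and at doses that injure the host, counts often rise again, possibly because clearance fails. A good compound then looks inactive.

Confocal Raman microscopy is used to compare how liquid crystal molecules realign at different depths under a voltage. The voltage also changes how the material bends light, altering the collected signal unequally with depth. The two cases share no mechanism, only a structure: the intervention affects a link between the event and its measurement.

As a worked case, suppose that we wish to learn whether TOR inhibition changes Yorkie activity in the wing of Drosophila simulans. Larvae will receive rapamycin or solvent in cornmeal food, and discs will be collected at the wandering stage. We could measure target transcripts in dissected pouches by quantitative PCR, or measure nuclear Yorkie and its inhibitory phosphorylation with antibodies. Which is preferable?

The antibodies measure activity only if the link from nuclear entry to transcription holds. Rapamycin might break that link, as a toxic dose seems to uncouple parasite damage from disappearance. Idle Yorkie would then be scored as active. The Raman error can be divided out with a reference band, but no such correction is established here, so another measurement is needed.

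Choose the transcripts. In the D. melanogaster pouch, TOR inhibition makes Yorkie more nuclear and less phosphorylated while its binding and output fall, and a close relative may well do likewise. Assay fj, ex and diap1 alongside unrelated genes, and test enhancer occupancy if the results conflict with staining. Do not substitute DIAP1 protein and bantam activity when extending the work to high TOR, which in D. melanogaster lowers both without any detectable loss of Yorkie activity.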